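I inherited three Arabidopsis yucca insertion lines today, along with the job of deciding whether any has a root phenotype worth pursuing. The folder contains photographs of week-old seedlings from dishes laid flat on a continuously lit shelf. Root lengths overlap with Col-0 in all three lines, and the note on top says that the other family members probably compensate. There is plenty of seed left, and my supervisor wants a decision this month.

I should regrow them on vertical plates, with three days of darkness followed by four of continuous light. Flat, constantly lit dishes can conceal weak auxin deficiency, so compensation is a premature conclusion. Even mild wei8 loses gravitropism and meristem integrity under the harsher regime, so I will sow it and Col-0 on every plate. I will score downward reach divided by root length, then inspect stained tips. Unless wei8 clearly fails, my negatives mean little. The evidence comes mainly from that one mutant, so my lines may respond differently.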